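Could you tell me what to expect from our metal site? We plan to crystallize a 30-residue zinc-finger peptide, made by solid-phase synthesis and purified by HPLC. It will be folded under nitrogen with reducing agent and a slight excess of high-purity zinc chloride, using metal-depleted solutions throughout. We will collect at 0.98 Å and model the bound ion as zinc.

Cysteine oxidation is the usual concern, but your nitrogen and reducing agent address that.

You are also specifying the element in advance, and a fit will conceal a bad specification by distorting its other values. A model restricted to one population expansion, for instance, can pass its test on DNA shaped by two, and return a misleading date.

In crystals, this needs a source of some other metal. An aminopeptidase grown in E. coli can keep the cell's manganese despite EDTA and added zinc, and then refine as roughly 80% zinc, anomalous peak included. Your peptide never passes through a cell, and its solutions offer only zinc, so there is nothing to inherit.

Expect a strong anomalous peak, occupancy close to one and a B-factor similar to the ligands'. Collect your single dataset, build zinc and refine it with the standard restraints.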